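What happens when the ruler's zero is misplaced? In RNA splicing reporters, test sequences are compared with a "neutral" insert. That insert sometimes contains an overlooked motif that suppresses a splice site, making real suppressors look inactive. Any reference with its own activity shifts every estimate made from it.

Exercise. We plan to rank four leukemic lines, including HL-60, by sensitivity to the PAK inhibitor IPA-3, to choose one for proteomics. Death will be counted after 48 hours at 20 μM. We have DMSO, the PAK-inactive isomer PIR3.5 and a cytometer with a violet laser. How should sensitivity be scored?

Solution. One candidate baseline is itself a compound, and subtracting an active compound understates the treatment. PIR3.5 is our neutral insert, with the complication that its bias differs between lines and can scramble a ranking. It is mild in most leukemic lines, but kills about 90% of HL-60 cells, three times IPA-3's toll. HL-60 would score below zero.

Score against DMSO, and validate PIR3.5 separately in each line at 5, 10 and 20 μM. Where it kills, it reveals nothing about IPA-3's mechanism. Then fix the density and check exposure, because a seemingly resistant line may simply accumulate less drug. After one hour, read IPA-3's own fluorescence in unstained cells, with 405 nm excitation and 450 nm emission. Subtract the untreated mean, divide by cell diameter cubed, and report this beside each score.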